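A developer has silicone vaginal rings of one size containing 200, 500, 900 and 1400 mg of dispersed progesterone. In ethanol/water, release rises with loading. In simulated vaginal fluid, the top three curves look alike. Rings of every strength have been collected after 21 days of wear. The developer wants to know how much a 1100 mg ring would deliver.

**Why might scaling up from 500 mg mislead?**

Scaling assumes that the matrix controls release. Yet the scant vaginal fluid can apparently saturate despite ongoing absorption, capping delivery while sink tests still distinguish strengths. The matching aqueous curves warn of that cap.

**What would confirm it?**

Subtract residual drug from starting content in the worn rings. Look for similar losses at the higher loadings, well below sink release, with most drug remaining. In that case, expect the same loss at 1100 mg. This check is essential because a vessel can saturate on its own, and evidence across products is sparse.

**How should bench release be converted to release during wear?**

Fit each sink curve with P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where the burst P0 and pools A and B sum to the loading. Divide both rates by (1 + γ), and adjust γ until day-21 release matches that loading's mean loss. Repeat for each strength, since one factor cannot reproduce the cap. Interpolate γ at 1100 mg and apply it to that ring's sink curve.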